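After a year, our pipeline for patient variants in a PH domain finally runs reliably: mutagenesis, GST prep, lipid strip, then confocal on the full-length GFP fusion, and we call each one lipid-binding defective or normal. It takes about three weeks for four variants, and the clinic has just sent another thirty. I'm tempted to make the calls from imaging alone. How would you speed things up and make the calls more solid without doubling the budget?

I'd image everything first and reserve biochemistry for a subset. Imaging alone supports "mislocalised", but not "lipid-binding defective", because misfolding or loss of a protein contact through the same domain can look identical.

1. Make all thirty GFP constructs in one batch, with whole-plasmid sequencing. Get a synthesis quote, as it may beat your labour costs.

2. Image in glass-bottom 96-well plates with a membrane marker. Include wild type, a known binding-dead mutant and benign variants on every plate.

3. Measure membrane-to-cytosol ratios automatically in CellProfiler, using at least 50 cells at matched, low expression in each of three transfections. Set normal, intermediate and defective thresholds beforehand, using controls and your previously tested variants.

4. Follow up abnormal, borderline and clinically suspicious variants, plus a few normals, since a protein partner could keep a lipid-binding defective variant in place. Replace strips, which are poorly quantitative, with liposome pelleting from GFP-fusion lysates, with and without about 5% target lipid. Once validated on your old variants, this skips both recloning and purification. Blot the same lysates for abundance and degradation.

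5. Purify only the unresolved cases, for liposome titration and a thermal shift assay. If a mislocalised variant is stable and binds lipid normally, test co-immunoprecipitation with any known partners.

Allow roughly two to three months. Report normal results as "no defect detected in this assay", since other functions may be affected. If the clinic uses your calls for classification, ClinGen guidance asks for at least eleven known pathogenic and benign controls in total for moderate evidence.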